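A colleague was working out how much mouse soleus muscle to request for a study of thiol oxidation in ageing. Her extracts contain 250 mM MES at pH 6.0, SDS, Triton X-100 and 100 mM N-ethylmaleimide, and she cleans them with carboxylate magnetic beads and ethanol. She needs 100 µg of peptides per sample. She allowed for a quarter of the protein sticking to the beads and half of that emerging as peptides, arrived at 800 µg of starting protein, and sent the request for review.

The request is probably about four times too large. Low capture sounds reasonable because beads and SDS-coated proteins are both negative, but ethanol-driven binding, called SP3, works efficiently in this buffer, N-ethylmaleimide included. Assume that roughly 90% or more binds, and load the extracts at pH 6.0.

Budget from overall peptide yield, which also reflects washing, digestion and elution and can be near half. That gives 100 µg ÷ 0.5, or about 200 µg of protein, plus a margin. Confirm capture and peptide yield separately on one spare extract before ordering tissue.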